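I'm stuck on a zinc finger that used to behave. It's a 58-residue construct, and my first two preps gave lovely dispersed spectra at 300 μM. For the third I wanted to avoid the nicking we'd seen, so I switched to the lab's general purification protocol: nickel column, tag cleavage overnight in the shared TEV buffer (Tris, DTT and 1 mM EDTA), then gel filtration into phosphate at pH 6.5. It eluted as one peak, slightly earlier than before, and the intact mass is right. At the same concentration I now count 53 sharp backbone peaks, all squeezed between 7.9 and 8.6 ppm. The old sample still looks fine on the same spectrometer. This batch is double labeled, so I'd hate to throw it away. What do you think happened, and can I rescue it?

The EDTA in the TEV buffer almost certainly stripped out the zinc, and you have a good chance of rescuing it. Sharp peaks between 7.9 and 8.6 ppm indicate a soluble, unfolded chain, which also explains the earlier elution. Denaturing mass spectrometry wouldn't reveal the loss. The main complication is that the freed cysteines may have oxidized since.

Try this on an aliquot first:

1. Reduce it with 2 mM neutralized TCEP for an hour at room temperature.
2. Exchange it out of phosphate, which precipitates zinc. Use the buffer from your good preps if it is phosphate free, or degassed 20 mM Bis-Tris at pH 6.5 to 7, with 50 to 100 mM NaCl and 0.5 mM TCEP.
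3. Add zinc chloride or sulfate in steps of 0.25 equivalents, up to about 1.2 per site. Recheck the pH, because binding releases protons, and avoid a large excess, which can cause aggregation.
4. Follow it by 1D proton spectra or short HSQCs. Dispersed peaks should grow as the central ones fade. If the final spectrum overlays with your old sample, treat the rest the same way.

If recovery is partial, suspect remaining disulfides, which an Ellman's assay on a zinc-free aliquot with the reductant removed will reveal. Reduce with 10 mM DTT at pH 8, desalt and add zinc promptly. If it clouds instead, add the zinc at 20 to 50 μM protein and concentrate afterwards.

The fallback is to reduce it in 6 M guanidine, purify by reverse phase HPLC, lyophilize, then dissolve it with zinc present and slowly raise the pH to 6.5 or 7.

Next time, leave out the EDTA and cleave with 0.5 mM TCEP or a few mM mercaptoethanol and about 10 to 20 μM zinc, since much more can inhibit TEV. To limit nicking, work cold with EDTA-free protease inhibitors during lysis.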